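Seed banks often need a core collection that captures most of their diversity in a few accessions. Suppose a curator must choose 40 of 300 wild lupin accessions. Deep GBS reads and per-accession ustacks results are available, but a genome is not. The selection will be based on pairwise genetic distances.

Reliable distances require shared markers, most of which cstacks may silently omit when coverage is deep. Build the reference by pooling consensus sequences, each uniquely labelled with its accession, as a FASTQ of uniformly high quality. Recluster with ustacks at `-m 1 -M 2 -N 4`, treating single records as loci. Retain tags present in at least 150 accessions, then keep one per blastn group at 98% identity or above, since duplicate allelic references erase real differences. Align, genotype and calculate distances afterwards. Because the benefit is not universal, check shared-tag counts against cstacks.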